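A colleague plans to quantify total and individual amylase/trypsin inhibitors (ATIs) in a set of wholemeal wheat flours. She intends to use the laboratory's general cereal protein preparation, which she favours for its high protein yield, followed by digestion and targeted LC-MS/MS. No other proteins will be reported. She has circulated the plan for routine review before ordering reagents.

Make mild ammonium bicarbonate the default extraction. The general preparation, hot propanol/Tris/DTT followed by acetone precipitation, initially dissolves about as much protein as sequential Osborne fractionation, but bulk yield is a poor guide to ATI readings. In some common and durum wheat wholemeals it gives the lower ATI total. The shortfall is marked for 0.19, 0.53 and WASI, and extends to CM1 and CM3. Only WCI reads much higher.

The revised protocol should call for two extractions of 50 mg of flour, each with 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8) at 22°C for 30 minutes. Follow each with 25 minutes of centrifugation at 3,550 × g. Dry the combined supernatants under vacuum and digest as planned.

Experience with these workflows is mixed across laboratories, so she should first put one representative flour through both in triplicate. For the propanol arm, treat 50 mg twice with 1 mL of 50% 1-propanol in 0.5 M Tris-HCl (pH 8.8) plus 1% DTT, at 60°C for 30 minutes. Centrifuge at 3,750 × g for 25 minutes and top up the combined supernatants to 2 mL. Mix 1.5 mL with 6 mL of ice-cold acetone, hold overnight at −20°C, and digest the precipitate.

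Quantify both arms with labelled peptide standards, per gram of flour, multiplying the propanol values by 4/3 to cover the unused quarter. Compare individual inhibitors as well as the sum, since a gain in WCI could partly mask losses elsewhere. Propanol is acceptable if it matches or exceeds bicarbonate for her targets. Whichever she adopts must be applied identically to every flour, although some bias between inhibitors or flours can remain.

Bicarbonate extracts little gluten, which costs this project nothing. She should order it and add the comparison to her first week's work.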